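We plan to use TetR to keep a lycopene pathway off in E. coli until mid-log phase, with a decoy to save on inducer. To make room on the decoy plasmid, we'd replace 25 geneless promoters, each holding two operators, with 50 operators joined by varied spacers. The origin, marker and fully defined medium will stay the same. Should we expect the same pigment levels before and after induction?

Stray tetracyclines in the broth are a common worry for tight repression, but your defined medium takes care of that.

The less obvious issue is that you are preserving a head count of binding sites while rebuilding their neighbourhood. A protein's grip can depend on what else uses the adjacent DNA. Your old repeats can launch transcription despite having no gene, which possibly loosens TetR's hold, whereas the new ones lack those signals. You could end up making lycopene during the growth phase and blaming the pathway's promoter.

So no, expect a change. Fifty bare operators withdraw more TetR than fifty inside promoters. That means more pathway expression before induction, a smaller fold increase afterwards and switching at a lower dose, though how much pigment follows has to be measured.

To preserve the intended timing, use fewer sites. Compare 10, 20, 30 and 50 bare operators with the promoter array and the empty backbone, measuring uninduced pigment and extending the inducer series downward. Adopt the length whose leak and midpoint best match those of the promoter array.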